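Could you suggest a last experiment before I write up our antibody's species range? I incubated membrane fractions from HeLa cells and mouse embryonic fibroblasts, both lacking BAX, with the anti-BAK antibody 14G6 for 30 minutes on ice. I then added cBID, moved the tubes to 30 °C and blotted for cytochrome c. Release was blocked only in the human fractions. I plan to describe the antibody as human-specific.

Repeat it with the warming moved ahead of cBID. 14G6 binds mouse BAK slowly, possibly because a loop must move aside, so little may bind on ice. Once cBID arrives, activation can destroy the epitope before the antibody catches up. Your human control cannot reveal this.

Pre-incubate both species' fractions with 0.1 mg/mL antibody for 30 minutes at 30 °C, alongside matching tubes on ice. Only then add cBID. Include warmed tubes without cBID, with and without antibody, to detect heat-induced release. Judge mouse reactivity from the warmed set, and report that condition.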